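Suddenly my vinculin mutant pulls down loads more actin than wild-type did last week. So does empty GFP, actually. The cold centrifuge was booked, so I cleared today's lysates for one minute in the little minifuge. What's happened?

Almost certainly the lysates weren't cleared properly. A minute in a minifuge leaves cytoskeletal fragments and debris full of F-actin, which settle with the beads or stick to them whatever the bait. Empty GFP doing it too means this is background, so today's result can't tell you anything about the mutant.

If you have lysate left, spin it at 16,000 to 20,000 g for 15 minutes at 4°C and repeat with fresh beads, leaving the last 50 µl above the pellet. If the centrifuge is booked again, wait with the lysates on ice or put an ordinary microfuge in the cold room. Extra washing is unlikely to rescue today's beads.

Run GFP, wild-type and mutant together, since comparing with last week's blot is unreliable, and normalise actin to captured bait. Moving the beads to a fresh tube at the last wash also leaves behind actin stuck to the plastic. The GFP lane should return to last week's level.

If it stays dirty, clear at 100,000 g for 20 minutes, shorten binding to an hour and try magnetic beads blocked with 1% BSA. That spin also removes filaments and any vinculin bound to them, so check your bait afterwards. If the mutant's actin binding is the real question, co-sedimentation with purified proteins is the cleaner test.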